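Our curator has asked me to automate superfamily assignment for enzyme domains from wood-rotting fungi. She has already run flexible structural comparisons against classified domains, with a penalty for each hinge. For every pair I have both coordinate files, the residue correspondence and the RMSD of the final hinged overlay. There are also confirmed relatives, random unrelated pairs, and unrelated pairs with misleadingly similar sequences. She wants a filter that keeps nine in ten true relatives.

My first thought was to threshold the RMSD I already have. But unrelated enzymes contain similar strands and helices, and hinging slides those into place. Their RMSDs fall sharply too, penalty or no penalty, and I lose the evidence that their overall layouts differ.

The correspondence is still worth having. I'll pull those N pairs of Cα positions from the unmodified files, ignore the per-fragment moves, center both sets, and find one best rotation R with the Kabsch algorithm. Then RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), where aᵢ and bᵢ are the centered positions. Every pair stays in, since the badly fitting ones help expose a false relative.

I'll accept low values of RMSD − mN, tuning the slope and threshold to exclude the most negatives at 90% sensitivity. I don't know how large the gain will be, so I'll compare hinged and rigid scores on withheld superfamilies, keeping the easy random negatives separate. Real relatives with big hinge motions will need a manual look, and I can't promise her that this rejects unrelated enzymes sharing a fold.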